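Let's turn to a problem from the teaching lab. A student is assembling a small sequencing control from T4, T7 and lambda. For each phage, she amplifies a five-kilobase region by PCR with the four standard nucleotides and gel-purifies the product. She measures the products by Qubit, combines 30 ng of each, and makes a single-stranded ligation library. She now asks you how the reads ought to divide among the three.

Seeing T4 beside Qubit should make you pause and ask what the molecules are made of. DNA extracted from wild-type T4 particles has glucosylated, hydroxymethylated cytosines, and the dye appears to miss about two thirds of it. You therefore pipette too much. Single-stranded ligation carries most of that excess through, and a minority genome ends up with something like two to three and a half times its intended share. It is multiple displacement amplification that makes such DNA all but disappear. The dye explanation is inferred from limited evidence, and you could check a clean native stock by absorbance alongside ordinary DNA.

Now, where did her material come from? She made it by PCR with standard nucleotides. The polymerase copied the order of the bases, but it put plain cytosine into every new strand. Her T4 product is ordinary DNA, just like the other two.

So she should take the Qubit values as they stand. Thirty divided by ninety gives one third of the reads apiece, and she can investigate any large departure in the usual way.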